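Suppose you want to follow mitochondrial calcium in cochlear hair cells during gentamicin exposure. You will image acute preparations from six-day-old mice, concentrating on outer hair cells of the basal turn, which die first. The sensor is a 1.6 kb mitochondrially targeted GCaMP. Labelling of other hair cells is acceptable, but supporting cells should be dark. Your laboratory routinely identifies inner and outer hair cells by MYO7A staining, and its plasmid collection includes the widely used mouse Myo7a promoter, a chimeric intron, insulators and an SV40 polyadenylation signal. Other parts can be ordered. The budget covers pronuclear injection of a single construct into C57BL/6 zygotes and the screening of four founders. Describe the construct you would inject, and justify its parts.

The cells that must be bright are basal outer hair cells at six days, and I have four founders to achieve that. The Myo7a promoter is already available, but MYO7A staining reports the whole gene, with its alternative starts and distant enhancers. A short fragment need not reproduce that pattern, and my concern is that it could favour inner and apical cells while leaving basal outer cells dim.

The numbers make that risk expensive. If a suitable promoter gives useful expression in half of founders, four give me better than a ninety percent chance. If only one insertion in ten overcomes a regional weakness, that falls to about a third. Insulators can reduce position effects, but cannot supply a missing enhancer.

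Timing narrows the choice further. The sensor probably turns over in days, so I want transcription sustained through the preceding week. Atoh1 activity is fading by then, earliest at the base, and risks labelling supporting cells. Prestin is still rising, leaving little time for accumulation. Pou4f3 switches on in embryonic hair cells and stays on, giving over a week of synthesis, and its activity in inner hair cells is acceptable here.

Size is no obstacle, since a construct of around 13 kb injects routinely. Calcium buffering also seems tolerable, because micromolar sensor should be small beside the matrix's phosphate buffering. The strain's age-related hearing loss arrives months too late to matter.

I would inject about 8.5 kb of mouse Pou4f3 upstream sequence, followed by the chimeric intron to aid expression, a Kozak sequence, the mitochondrial GCaMP and the SV40 polyadenylation signal, flanked by insulators and freed of vector backbone. I would choose among founders by imaging their six-day-old offspring for live mitochondrial fluorescence in basal outer hair cells beside dark supporting cells. This promoter is also only a fragment, so I am reasonably confident of one usable line, but not certain.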